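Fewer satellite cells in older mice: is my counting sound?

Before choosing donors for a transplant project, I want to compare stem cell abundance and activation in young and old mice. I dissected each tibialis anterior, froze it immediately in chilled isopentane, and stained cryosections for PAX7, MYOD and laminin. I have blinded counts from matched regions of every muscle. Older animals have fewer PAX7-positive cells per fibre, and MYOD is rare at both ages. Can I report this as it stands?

The usual approach is to read marker counts as a picture of the living muscle, and its flaw appears when the cells have first been digested out alive. Dissociation triggers p38 and JNK signalling, so some cells die and others begin to activate before anyone measures them. That is why live preparations benefit from a brief digest with both kinases inhibited.

Your muscles were frozen intact straight after dissection. There was no warm enzyme incubation in which that response could develop, so the ordinary reading holds and you have no reason to repeat the work with inhibitors.

Count PAX7-positive nuclei beneath the laminin-stained basal lamina and express them per 100 fibres. Calculate the fraction that also stain for MYOD, checking the antibody on a positive control such as injured muscle. Average the sections within each mouse, then compare ages using those animal-level values and give a confidence interval. Include fibre size, since it can change with age. If the difference holds across animals, report it as fewer satellite cells per fibre in older muscle.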